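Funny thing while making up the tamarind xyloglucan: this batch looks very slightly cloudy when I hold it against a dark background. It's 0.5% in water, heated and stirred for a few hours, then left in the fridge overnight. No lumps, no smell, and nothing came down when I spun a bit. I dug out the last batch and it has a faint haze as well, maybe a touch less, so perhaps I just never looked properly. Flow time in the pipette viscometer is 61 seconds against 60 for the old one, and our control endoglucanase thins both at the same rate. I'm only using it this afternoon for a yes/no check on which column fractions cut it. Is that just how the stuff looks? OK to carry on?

Yes, that's how it looks, so carry on. Tamarind xyloglucan at 0.5% is often faintly opalescent, because the very large chains and small aggregates scatter light. Your checks cover what matters: 61 against 60 seconds is within ordinary timing and temperature variation, and the control enzyme thins both batches equally.

For this afternoon:

- Let the solution reach assay temperature first, since warming alone will thin it and could look like activity.
- Include a blank with the same volume of column buffer, so dilution isn't mistaken for cutting, and use your endoglucanase as the positive control.
- Leave apparently negative fractions for another hour or two and recheck them, to catch the weak edges of the peak.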